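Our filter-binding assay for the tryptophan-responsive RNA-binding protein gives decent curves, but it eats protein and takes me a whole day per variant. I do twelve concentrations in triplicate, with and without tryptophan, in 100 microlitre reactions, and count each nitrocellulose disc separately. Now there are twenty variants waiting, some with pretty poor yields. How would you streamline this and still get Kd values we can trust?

I'd move to a 96-well dot-blot manifold with nitrocellulose over positively charged nylon, read by phosphorimager. Capturing both bound and free RNA corrects for loading and eliminates disc counting.

1. Cut reactions to 20 µL, using a multichannel pipette and low-binding plates. Keep RNA at least tenfold below Kd.
2. Scout each variant at four tenfold-spaced concentrations, with and without saturating tryptophan. Where there is no binding, report a lower limit for Kd.
3. Run ten threefold dilutions centred on the estimated Kd, plus a no-protein blank. Use single wells and repeat from fresh dilutions on another day, adding a third run for close comparisons.
4. Presoak the membranes, apply gentle vacuum and wash once with 100 µL of buffer at matching tryptophan concentration.
5. Fit fraction bound with a floating plateau, using the quadratic equation if RNA approaches Kd.

Three variants plus wild type, in both conditions, fit on one plate, so several plates a day should finish this in about a week with a fraction of the protein.

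First confirm that wild type reproduces your old Kd and that doubling the incubation changes nothing. Check poor expressers by size exclusion, since misfolding or faulty assembly can mimic weak binding.

Without a phosphorimager, or if complexes dissociate during washing, use fluorescence anisotropy in 384-well plates, provided Kd is above a few nanomolar.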